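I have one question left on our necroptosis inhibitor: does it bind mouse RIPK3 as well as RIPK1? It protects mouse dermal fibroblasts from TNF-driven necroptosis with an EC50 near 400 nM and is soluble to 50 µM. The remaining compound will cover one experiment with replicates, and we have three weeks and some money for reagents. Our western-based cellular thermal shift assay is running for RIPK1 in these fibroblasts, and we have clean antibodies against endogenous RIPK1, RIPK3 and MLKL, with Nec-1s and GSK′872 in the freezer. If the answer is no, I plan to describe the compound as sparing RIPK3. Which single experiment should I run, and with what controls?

You have compound for one experiment, and you want a negative result to mean that RIPK3 is spared. So let us ask what a negative would mean in the assay you already have running.

A cellular thermal shift measures how much protein stays soluble after heating. Your clean antibodies make mistaken identity unlikely, matched DMSO accounts for solvent effects, and solubility to 50 µM leaves ample room above the 400 nM EC50. TNF would drive the kinases into complexes, but you could simply leave it out.

The heating is more troublesome. Besides unfolding the kinase domain, it aggregates the whole protein along with its partners, so a ligand can bind without visibly changing solubility. A shift in RIPK1 would not guarantee one in RIPK3.

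Would GSK′872 rescue the interpretation? Besides inhibiting RIPK3, at micromolar concentrations it can promote assembly with RIPK1, FADD and caspase-8, which could itself alter solubility. Even a clean shift would show only that this particular ligand stabilizes the protein. Your compound could still bind silently.

Competition for purified protein avoids this problem, because displacement follows occupancy and a negative puts a limit on affinity. A compound in the pocket beside the ATP site will usually displace a probe too, although one binding far away could escape detection.

I would spend the compound on one ATP-site competition binding experiment with recombinant mouse RIPK3 and mouse RIPK1 side by side, titrated in triplicate to 30 µM against matched DMSO. Before committing it, confirm that GSK′872 displaces the probe from RIPK3 and that Nec-1s does so only from RIPK1. Include wells without kinase to reveal interference with the signal. If RIPK1 binds and RIPK3 does not, report that the compound spares the mouse RIPK3 ATP site up to that concentration. I am fairly confident this will give an interpretable answer, which a flat melting comparison would not.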